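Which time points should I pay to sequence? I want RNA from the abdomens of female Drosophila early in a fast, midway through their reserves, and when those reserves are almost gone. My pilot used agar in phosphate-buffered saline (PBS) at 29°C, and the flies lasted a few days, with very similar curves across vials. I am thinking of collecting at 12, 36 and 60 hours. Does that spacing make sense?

Repeat the pilot on agar containing the salts, trace metals and buffer of the holidic (chemically defined) diet before you choose. PBS can cut survival days short of what reserves would allow, so your "almost gone" library might capture flies dying with fuel to spare. Similar curves only show that the outcome is repeatable.

Here is how to make a litre. I am recalling the amounts, so compare them with the original formulation.

1. Autoclave 20 g agar with roughly 850 mL purified water, and let it fall to about 60°C.
2. Stir in 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. Using individual stocks, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.
4. Top up and dispense, leaving out sugars, amino acids, lipids, nucleic acid precursors and vitamins.

House mated females in groups of 15 at 29°C and 65% humidity. Flip them on alternate days and score deaths morning and evening. Ten days is about the upper end, so expect a shorter median.

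Prepare enough collection vials to reach day seven or beyond. Oenocytes gain lipid for about three days as the fat body loses it. Their droplets then recede, and after about day five small droplets turn up in the neighbouring fat body. Your schedule would miss that whole phase. Days one, three and seven are a reasonable draft, to be adjusted to the new curve.

This advice rests on little published evidence, so pilot PBS and water agar too. Add mineral agar without acetic acid at matched pH, because the acid contributes around 10 kcal/L. Finally, assay triglyceride and glycogen close to death before labelling any sample depleted, and state the medium, strain, sex and temperature with your timings.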